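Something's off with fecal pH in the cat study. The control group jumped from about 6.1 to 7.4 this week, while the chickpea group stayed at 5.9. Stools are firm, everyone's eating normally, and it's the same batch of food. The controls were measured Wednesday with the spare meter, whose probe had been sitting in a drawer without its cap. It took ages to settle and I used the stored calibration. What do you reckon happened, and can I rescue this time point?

The dried-out probe is much the likeliest cause. Dry glass responds slowly and drifts, so the stored calibration wouldn't apply. You can probably rescue the time point if you kept frozen stool.

1. Before recalibrating, read fresh pH 4 and 7 buffers on the spare and record the results. Errors well above 0.1 implicate the meter, although a pass won't clear it if the probe has since rehydrated.
2. Thaw sealed aliquots from both groups in the fridge, bring them to room temperature and measure on your freshly calibrated main meter at your usual dilution. Include both because freezing can shift pH slightly.
3. If the controls return to about 6.1, use the repeat values for both groups and note the deviation. If they stay high, check for urine or litter contamination, then for delayed collection.

Without stored material, collect fresh stools from both groups now, provided they're still on their diets, and record the actual date. Otherwise, report Wednesday's values as missing. Don't subtract an offset, because a drifting probe has no constant error.

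Soak the spare overnight in storage solution or 3 M KCl, never distilled water, then recalibrate. Replace it unless it gives a slope of about 95 to 105% and settles in buffer within a minute.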